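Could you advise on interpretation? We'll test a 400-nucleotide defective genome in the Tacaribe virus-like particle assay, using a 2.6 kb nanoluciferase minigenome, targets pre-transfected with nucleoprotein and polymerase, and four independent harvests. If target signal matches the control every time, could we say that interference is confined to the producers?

Your conclusion would rest on one amplified outcome, and such outcomes can stay high after much of the underlying activity has gone. In worms, partly defective nuclear lamin can wash out normally in a detergent test of its loosening, probably because a little remaining phosphorylation is enough.

Your supplemented targets are similarly lenient. They largely hide Tacaribe interference even when less minigenome is packaged, probably because there is enough machinery for both genomes. Four matching results could thus be four false negatives.

Base your claim on untransfected targets instead, splitting each harvest between them and your supplemented cells. Make sure that their control signal is well above that from producers lacking polymerase, and decreases on dilution. If the defective genome lowers their signal, interference carries over, whatever the supplemented cells show.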